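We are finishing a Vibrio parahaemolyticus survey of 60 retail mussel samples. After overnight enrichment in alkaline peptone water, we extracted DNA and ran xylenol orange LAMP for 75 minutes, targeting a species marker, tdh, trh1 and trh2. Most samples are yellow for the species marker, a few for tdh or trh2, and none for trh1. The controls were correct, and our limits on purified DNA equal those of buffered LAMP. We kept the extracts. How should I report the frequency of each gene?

Reporting zero for trh1 now could count positive mussels as negative, and tdh and trh2 could be undercounted too. Xylenol orange goes yellow only when the pH falls from about 8.5 to below 6.7. One primer set can amplify in mussel extract yet stop short of that, despite all the checks you describe. The first three steps matter most.

1. Retest every colour-negative target in your species-positive samples by qPCR or buffered LAMP. Gels of finished reactions can uncover product, but an empty lane is less conclusive.
2. For all four targets, spike target-free mussel with 1, 10, 100, 1,000 and 10,000 CFU per portion, in replicate. Enrich and extract as you did for the survey.
3. Compare colour, a gel of those reactions, and the reference assay on the same extracts. Keep opened tubes away from your setup area. A ladder without yellow indicates readout failure, whereas a signal only in the reference assay suggests poorer amplification.
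4. Flag every target with a worse limit by colour. Watch slow sets closely. A missing loop primer might contribute, although that explanation is untested.
5. For flagged targets, try 90 minutes and titrate the dye across 0.03–0.12 mM on weak positives, which excess dye can mask. Validate any change and repeat the negative controls.
6. Calculate each target's sensitivity as samples positive by both colour and qPCR divided by all qPCR positives, with a confidence interval. With few positives, a nonsignificant difference does not show equivalence. Some misses may simply reflect qPCR's lower detection limit.
7. Report frequencies from confirmed results, and list the remaining negatives as "not detected by colour, unconfirmed".

Evidence for large losses is narrow, so let your spikes show whether mussels are affected. Any target that matches the reference can be read by colour alone from then on.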